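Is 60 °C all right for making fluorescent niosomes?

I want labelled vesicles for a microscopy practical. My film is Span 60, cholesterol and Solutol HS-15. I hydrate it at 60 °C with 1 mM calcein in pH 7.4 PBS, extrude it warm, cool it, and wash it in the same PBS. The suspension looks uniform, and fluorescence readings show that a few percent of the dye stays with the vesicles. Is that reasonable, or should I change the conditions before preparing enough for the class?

That is reasonable, and you can keep your conditions.

Heat is a concern for this membrane when preformed vesicles hold ammonium sulfate and must draw in a weak base, such as doxorubicin, from outside. Warming appears to run down that gradient, so such loading works better at room temperature. Alkaline Tris helps there too, probably by leaving more of the drug uncharged.

You have the same PBS inside and outside, and your dye is present as the vesicles form. There is no loading gradient to lose. Calcein is simply captured with the water that the membranes enclose, and small vesicles in a dilute suspension enclose very little of the total volume. Raising the pH would not drive this negatively charged dye inward, while skipping the heat would make Span 60 harder to hydrate.

Prepare the class batch in the usual way.

1. Dry the membrane ingredients to a thin film and remove residual solvent under vacuum.
2. Add your calcein solution, prewarmed to 60 °C, and agitate at that temperature until the film has dispersed.
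3. Extrude while warm, with the vesicles still in the dye solution. Sizing after washing would release cargo.
4. Cool to room temperature and save a measured portion of the unwashed suspension.
5. Remove outside dye on a gel filtration column equilibrated with PBS, collecting the whole vesicle peak.
6. Dissolve washed and unwashed samples in the same isopropanol and buffer mixture. Dilute them into the linear fluorescence range and read against matched calcein standards.
7. Calculate entrapment as 100 × washed dye amount/unwashed dye amount, correcting both to the same starting volume.

Store the vesicles cold and dark, and look at a drop under the microscope shortly before the practical. If you want to capture a larger share of the dye, use more membrane material per millilitre.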